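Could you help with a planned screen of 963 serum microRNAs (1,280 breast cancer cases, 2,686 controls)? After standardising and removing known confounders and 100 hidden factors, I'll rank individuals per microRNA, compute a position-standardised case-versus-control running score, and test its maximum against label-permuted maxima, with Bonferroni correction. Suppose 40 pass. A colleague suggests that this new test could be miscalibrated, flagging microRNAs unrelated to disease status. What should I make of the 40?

The obvious reading is that the 40 microRNAs are distributed differently in cases and controls. With Bonferroni correction at 0.05, you would expect at most about 0.05 false positives across the whole screen.

Your colleague's concern would bite if you searched for the best cutoff and then judged it as though it had been fixed in advance. Scanning nearly 4,000 ranked positions gives chance many opportunities to produce a high score. But you take the maximum in every permutation too, so the null distribution enjoys exactly the same advantage. Skew, outliers, noisy scores at the ends of the ranking and unequal group sizes are also shared by the real and shuffled data.

What the test needs is for labels to be interchangeable when a microRNA is unrelated to disease. That is a reasonable approximation after your adjustments, and fitting 100 factors uses only about 2.5% of the available degrees of freedom. Correlation among microRNAs does not invalidate Bonferroni. Your threshold is about 5.2 × 10⁻⁵, so passing requires at least roughly 20,000 permutations, with more giving better precision.

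The straightforward reading therefore holds. Report the 40 as associated with breast cancer status in this cohort after adjustment, with family-wise error controlled at 5%. For each, give the direction of the difference and the position of the peak score, which indicates whether it involves a broad shift or a subset of patients.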